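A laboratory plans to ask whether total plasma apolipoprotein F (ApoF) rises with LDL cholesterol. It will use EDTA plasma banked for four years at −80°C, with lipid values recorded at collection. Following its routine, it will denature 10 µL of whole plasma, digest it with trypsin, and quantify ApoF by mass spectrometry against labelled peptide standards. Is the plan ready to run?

The samples have spent years as a mixture of loosely associated components. Such mixtures can rearrange even when frozen, so that the original complexes are undercounted and their products overcounted. ApoF is a known example. It slowly detaches from LDL at −80°C and appears on gel filtration as a new peak near 96 kDa. Anyone seeking the LDL-bound amount in this bank would have to sum that peak and the LDL peak, or miss most of it.

For the movement to cause an error, though, the measurement must depend on where the protein sits. Here no fraction is selected or discarded, and denaturation dismantles the complexes anyway. A molecule of ApoF yields the same peptides whether it stayed on LDL or left years ago. The total is unaffected by the move, and the plan can run as written.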